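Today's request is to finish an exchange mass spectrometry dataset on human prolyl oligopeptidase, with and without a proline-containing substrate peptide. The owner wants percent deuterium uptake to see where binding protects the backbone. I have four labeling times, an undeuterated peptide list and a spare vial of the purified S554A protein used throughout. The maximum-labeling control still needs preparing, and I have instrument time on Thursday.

Could this protein eat itself during the long incubation? Active prolyl oligopeptidase can, even in 6 M guanidine, and then peptides containing proline or alanine drop out of the control. With wild type I would prepare controls with and without an active-site inhibitor.

But serine 554 is the catalytic nucleophile, and here it is alanine. This protein is catalytically dead, so an inhibitor has nothing to prevent. One ordinary preparation will do.

I'll dilute it into deuterated buffer with reductant and 6 M deuterated guanidine, keeping the deuterium fraction equal to that of the time points. After roughly three hours at 25 °C, it gets the same quench, digestion and chromatography as everything else, so that back-exchange is comparable.

For each peptide I'll report 100 × (m − m0)/(mFD − m0), with m the labeled centroid, m0 the undeuterated one and mFD the control. Should a control signal be too weak to use, I'll give that peptide's uncorrected uptake, which still lets the owner compare free and bound protein.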